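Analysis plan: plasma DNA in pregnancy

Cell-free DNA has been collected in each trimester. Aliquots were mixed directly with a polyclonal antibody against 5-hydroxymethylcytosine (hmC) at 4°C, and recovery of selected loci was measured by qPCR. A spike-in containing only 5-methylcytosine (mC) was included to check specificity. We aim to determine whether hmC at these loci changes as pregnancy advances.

We will base this comparison on fresh aliquots denatured before immunoprecipitation, with IgG controls. On intact duplexes, an antibody may capture hmC facing mC or hmC but miss hmC facing C, even at high concentration. Changing partners could therefore mimic changing abundance, however clean the mC spike-in looks.

Because the evidence involves just one polyclonal, we will titrate our lot against matched hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes in gel shifts, calculating shifted/(shifted + free). If hmC/mC exceeds hmC/C without appreciable mC/mC binding, the existing recoveries will be reported as partner-dependent.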